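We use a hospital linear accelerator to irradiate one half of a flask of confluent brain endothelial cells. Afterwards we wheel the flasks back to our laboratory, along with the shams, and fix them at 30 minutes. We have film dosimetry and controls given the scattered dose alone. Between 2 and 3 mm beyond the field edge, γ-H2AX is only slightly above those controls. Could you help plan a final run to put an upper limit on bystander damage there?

More replicates of this procedure would tighten the interval around a value that is probably too low. Moving cultures after exposure can reduce damage millimetres from the field. Cells seem to pass the signal along by releasing fresh messengers, and the trolley ride likely dilutes these into the bulk medium. Wheeling the shams does not compensate, since they contain no radiation-induced relay to interrupt.

1. Book enough time to leave flasks on the couch at 37 °C, untouched and in the same medium, until you fix them there at 30 minutes.
2. Send a parallel set on the usual trolley route and fix it at the same interval.
3. Give both sets their own shams, and retain your film and scatter controls.
4. In your 2–3 mm band, compute 100 × positive nuclei / total nuclei and subtract the corresponding sham value.
5. Subtract the trolley excess from the couch excess to estimate the handling loss.

Base your upper limit on the couch flasks. Support for the movement effect is limited, so only your own comparison can establish its size.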